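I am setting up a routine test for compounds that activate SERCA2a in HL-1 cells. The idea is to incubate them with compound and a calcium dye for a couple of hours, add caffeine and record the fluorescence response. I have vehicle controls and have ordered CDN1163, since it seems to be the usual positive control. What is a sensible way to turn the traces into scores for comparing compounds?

Score the baseline-subtracted peak as a percentage of the vehicle mean on the same plate. Use CDN1163 only to confirm responsiveness, because it also slows clearance dose-dependently and could make cleaner activators look weak if set to 100%. Expect half-decay to grow from several seconds to as much as a minute or so, but verify this yourself, as the evidence is limited. Leave caffeine on, record for two to three minutes, and time every well's fall from peak to half amplitude. A taller peak with vehicle-like decay supports greater loading. Flag marked slowing as a possible off-target effect and exclude those doses from ranking.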